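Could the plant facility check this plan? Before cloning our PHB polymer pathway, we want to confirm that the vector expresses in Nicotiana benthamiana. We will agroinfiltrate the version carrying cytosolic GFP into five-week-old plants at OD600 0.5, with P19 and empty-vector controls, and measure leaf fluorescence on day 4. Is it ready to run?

Most people would worry about gene silencing, but your P19 covers that.

A single early reading can also mislead when its date comes from a fast process and the thing measured is slower, since delay then passes for failure. Cytosolic PHB is such a case. It can be undetectable while reporters peak at days 3–5, probably because polymer collects slowly, and is instead harvested on day 13 after re-infiltration on day 5.

That mismatch needs a slower product downstream of expression, and your leaves will have none. You are measuring the reporter itself, at the time when reporters peak. Go ahead with one infiltration, read fluorescence on day 4, and compare it with your empty-vector controls.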